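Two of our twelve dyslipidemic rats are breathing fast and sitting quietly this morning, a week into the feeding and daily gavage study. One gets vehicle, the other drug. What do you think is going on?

Gavage injury is my first suspicion, either aspiration into the lungs or an esophageal perforation. With one rat in each arm, the drug itself is unlikely. Hold dosing and have your veterinarian see both now. Keep them warm, handle them minimally and give oxygen if available. Labored breathing, blue or very pale feet, or poor responsiveness warrants prompt euthanasia.

Check who dosed them and whether there was struggling, nasal fluid or blood on the tube. Onset soon after dosing with crackles suggests aspiration, while neck or armpit swelling and decline over a day or two suggest perforation. A chest radiograph can help if they are stable. If either is euthanized, examine the whole esophagus and chest, and save lung, heart, liver and blood.

The diet comes next, or first if these are ApoE knockout or human ApoE2 rats on a Paigen diet (high fat, cholesterol and cholate). In that case, switch everyone to chow today, since lipid overload can cause fatal pulmonary edema or fat emboli from about now. This may not hold in every colony, so check serum lipids and lung histology, including Oil Red O on frozen sections. Jaundice, low hematocrit or markedly abnormal liver chemistry would also justify switching, but normal results do not clear the diet. Respiratory infection is less likely, but sneezing or sick undosed neighbors would call for isolation and PCR testing.

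Examine and weigh the other ten today, then check breathing twice daily. Before resuming, have someone experienced watch the dosing, using flexible tubes measured from mouth to last rib and no more than 5 mL/kg. Oily or viscous vehicles are particularly harmful if refluxed, so consider voluntary dosing in a treat if trouble recurs.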